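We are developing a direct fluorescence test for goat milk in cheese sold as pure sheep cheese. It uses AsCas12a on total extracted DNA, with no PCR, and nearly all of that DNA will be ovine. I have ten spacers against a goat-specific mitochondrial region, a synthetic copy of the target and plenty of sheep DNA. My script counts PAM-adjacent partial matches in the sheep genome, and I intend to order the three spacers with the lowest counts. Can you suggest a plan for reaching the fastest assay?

Ordering the three lowest counts could leave you with the guides that sheep DNA inhibits most. Cas12a does lose time at decoys carrying a PAM and a matching seed, but the delay can differ severalfold between guides whose decoys are equally common. Your script ignores the time spent at each site. It will also tend to reward GC-rich seeds, whose partial hybrids probably last longer.

Rebuild the shortlist around seed composition, and then measure it.

1. Write out the eight PAM-proximal bases of each spacer as guide RNA. Reading the complementary strand would swap purines and pyrimidines and mislead you.
2. Divide the numbers of purines (A and G), of G and C, and of U by eight. Whole-spacer GC is no substitute.
3. Give priority to seeds with about five or more purines, then to those with little GC. This is the main design decision. Look for adenine, and demote pyrimidine-rich seeds, above all those rich in uracil, however low their GC.
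4. Use your script as a further check, particularly for matches in abundant sheep repeats.
5. Assay the leading candidates in triplicate on the synthetic target, both alone and mixed with as much sheep DNA as a cheese extract will contribute. Include no-target controls for both conditions.
6. Subtract the controls and read the time to half-plateau fluorescence. The slowdown is r = (half-time with sheep DNA) / (half-time without it), and a value near one indicates a robust guide.
7. Adopt the guide with the shortest half-time in sheep DNA. Neither the smallest r nor the best time in buffer guarantees that.

The composition rules only rank candidates, and they have exceptions. Their support comes mainly from nanomolar target in synthetic random DNA, and they are untested for biased genomes or far scarcer targets. Run the final comparison at the goat DNA level you actually need to detect.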